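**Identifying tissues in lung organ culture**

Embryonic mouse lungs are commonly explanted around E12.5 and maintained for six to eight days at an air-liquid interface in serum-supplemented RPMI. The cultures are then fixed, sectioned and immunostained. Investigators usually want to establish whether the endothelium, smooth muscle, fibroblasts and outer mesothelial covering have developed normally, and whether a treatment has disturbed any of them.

Normal staining must be defined from control explants of the final culture age. Criteria borrowed from the embryo can condemn healthy cultures, because some markers become unfaithful in culture.

| Compartment | First choice | Caution |
|---|---|---|
| Mesothelium | None established | WT1 and ALDH1A2 both unreliable |
| Endothelium | EMCN | KDR unreliable |
| Smooth muscle | ACTA2, TAGLN | Confirm in controls |
| Fibroblasts and matrix | POSTN | S100A4 usable, pattern incomplete |

Above all, no surface, including the one exposed to air, should be presumed to show a scorable mesothelial layer. A missing outline is not in itself a defect.

Process independent controls in one run with uncultured E14.5 lung, which confirms that the stains work. Retain markers that reproducibly label the expected structures in the explants. Unless a mesothelial marker passes, report that compartment as not assessable and omit surface coverage. Then apply the criteria to blinded controls, revising any rule that classifies them as abnormal.

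This guidance rests on sparse, qualitative evidence that leaves the fate of the mesothelial cells unknown. It does not apply to freshly fixed lungs, and other media or shorter cultures require separate validation.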